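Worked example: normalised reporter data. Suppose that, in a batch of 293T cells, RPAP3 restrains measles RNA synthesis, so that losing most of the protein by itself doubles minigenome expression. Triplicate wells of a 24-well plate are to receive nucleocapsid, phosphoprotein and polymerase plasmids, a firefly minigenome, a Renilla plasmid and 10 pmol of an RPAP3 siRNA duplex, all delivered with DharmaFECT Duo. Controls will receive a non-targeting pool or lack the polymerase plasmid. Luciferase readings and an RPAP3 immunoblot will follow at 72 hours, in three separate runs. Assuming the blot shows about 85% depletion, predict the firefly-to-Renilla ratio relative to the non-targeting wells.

Because the siRNA and plasmids arrive together, the minigenome starts working before RPAP3 has fallen. This would erase much of the effect if the reading mostly reflected the first day. However, the viral proteins and templates also need time to accumulate, knockdown is usually well developed by 48 hours, and firefly luciferase turns over within hours. The 72-hour signal should therefore come mainly from depleted cells, especially as co-delivery favours knockdown in those carrying the reporter.

A single duplex could also silence unintended genes. To change the prediction, it would have to shift firefly relative to Renilla by an amount approaching twofold. That is possible, but at roughly 20 nM, assuming 0.5 ml per well, a smaller effect is likelier, and nothing here suggests one in either direction. General changes in transfection or translation should largely cancel in the ratio.

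The firefly-to-Renilla ratio should therefore be about twice that of the non-targeting wells, perhaps slightly less because of the initial lag. Wells lacking polymerase should give only background firefly activity.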